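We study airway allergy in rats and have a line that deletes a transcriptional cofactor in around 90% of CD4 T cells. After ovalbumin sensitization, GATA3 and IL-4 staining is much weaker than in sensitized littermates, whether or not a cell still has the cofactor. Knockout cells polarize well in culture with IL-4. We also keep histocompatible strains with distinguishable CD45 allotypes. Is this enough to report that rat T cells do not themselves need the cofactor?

Make mixed bone marrow chimeras before you report that. Neither observation excludes an intrinsic requirement. The intact tenth of cells may fail because their neighbors provide too little IL-4, while the IL-4 in your cultures may bypass the cofactor.

Use the allotypes to distinguish host, control and mutant cells, and reconstitute irradiated rats with equal parts of the two marrows. Subtracting mutant share times deletion efficiency from one predicts 55% competent cells. Wait a minimum of eight weeks, confirm T cell reconstitution, and sensitize.

Among live single CD4 T cells, drop the host population and score GATA3+ IL-4+ cells for each donor, using the cofactor stain to remove escapers from the mutant gate. Analyze the donors as pairs within each rat.

Everything depends on the control donor responding well. If it does, persistent mutant failure shows an intrinsic need, whereas full recovery favors your interpretation. If neither responds, use less mutant marrow. This approach rests on limited mouse evidence, so include control-only chimeras to establish a normal response in your rats.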